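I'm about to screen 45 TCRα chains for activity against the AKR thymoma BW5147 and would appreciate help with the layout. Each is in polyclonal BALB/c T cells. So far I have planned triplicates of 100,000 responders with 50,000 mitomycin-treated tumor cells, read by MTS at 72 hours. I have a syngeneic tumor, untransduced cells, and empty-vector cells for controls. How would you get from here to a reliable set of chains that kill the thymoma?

Keep those plates, and add round-bottom wells containing 100,000 responders and 300,000 mitomycin-treated AKR splenocytes, with BALB/c splenocytes as the comparison. Some killers barely proliferate on tumor cells, so your present layout could cost you about half of them. Score each stimulator against its controls and pool the two hit lists, since either can catch chains the other misses. Test those hits on live fluorescent BW5147 at 2:1 for 24 hours, keeping the specific killers. Evidence for the size of the loss is limited, so try some rejected chains in that assay too.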